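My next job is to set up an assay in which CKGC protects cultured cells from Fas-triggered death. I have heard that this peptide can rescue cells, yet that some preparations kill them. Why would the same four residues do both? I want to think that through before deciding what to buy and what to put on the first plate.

I'll begin with what is solid. CKGC with an N-terminal acetyl and a C-terminal amide, pretreated with dithiothreitol (DTT), protects a human T-cell line against Fas. It takes about 400 μM, and 600 μM keeps ATP nearly normal. Replacing the cysteines with serines removes the protection.

The accounts of severe damage concern uncapped CKGC and its mirror image, and they give no doses. The uncapped serine version is said to be harmless. Perhaps free ends make the cysteine peptide harmful, or perhaps those preparations carry impurities or oxidation products. I can't say why it happens, and so I can't claim that caps cure it. Fortunately, I can choose a form that works without settling that.

First, I'll write both modifications on the order, since a bare sequence would probably get me free ends. I'll request a capped serine control and inspect both certificates.

Second, I'll give both peptides half an hour with DTT in water at 37°C. Skipping this leaves only a modest drop in dead-cell staining in those T cells, with no ATP rescue. The nominal 4.5 μM DTT, becoming 0.2 μM in culture, is far short of what would reduce most of the peptide, which makes me doubt the unit. I'll note my actual amount and match it in the controls.

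Third, any uncapped stock gets a plate to itself before it meets a Fas challenge. I'll span 10–600 μM with my real preparation, medium, density and timing, and compare ATP and dead-cell staining against vehicle matched for pH and DTT.

Finally, around 90% of vehicle viability or better at my dose lets that stock go forward. Anything lower sends me to fresh capped peptide, checked in the same way.

I'm ordering the capped pair, and my first protection plate will include 400 and 600 μM.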